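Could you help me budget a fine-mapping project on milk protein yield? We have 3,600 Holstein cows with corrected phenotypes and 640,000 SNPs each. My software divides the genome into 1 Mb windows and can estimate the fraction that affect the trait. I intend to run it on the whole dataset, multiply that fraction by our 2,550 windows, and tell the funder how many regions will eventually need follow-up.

With SNPs so far outnumbering cows, that count could badly inflate your budget. A common SNP-effect variance can pull in nearly every window, probably by fitting noise, while window-specific variances leave the fraction near its starting value.

Estimate it on about 50,000 evenly spaced SNPs with a common variance, since thinning does not move causal loci. Start chains at 0.04 and 0.4, distrusting results that track their starts or approach one. Fix the posterior mean for the full-density run. Support comes only from simulation, so confirm recovery of a known fraction on your genotypes before budgeting.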